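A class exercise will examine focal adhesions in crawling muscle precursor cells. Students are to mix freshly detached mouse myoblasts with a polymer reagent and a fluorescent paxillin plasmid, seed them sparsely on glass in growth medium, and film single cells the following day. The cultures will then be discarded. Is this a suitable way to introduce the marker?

Transfecting cells as they are seeded saves a day, but with a polymer reagent it can impair the later differentiation of myoblasts, as it can in the C2C12 line. Work that needs myotubes should therefore start with attached, nearly confluent cells, well covered by transfection solution. This exercise, however, ends the next day with single, undifferentiated cells in growth medium. Their ability to fuse has no bearing on the films, and a crowded layer would make crawling harder to follow. Transfect in suspension and seed sparsely, as proposed.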